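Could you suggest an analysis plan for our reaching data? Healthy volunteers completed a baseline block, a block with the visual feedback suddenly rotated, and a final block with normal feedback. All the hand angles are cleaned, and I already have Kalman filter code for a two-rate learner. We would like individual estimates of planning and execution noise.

Ordinarily one fixes both variances across trials, but that misses the extra scatter of early learning, inflating execution noise and shrinking planning noise. Change your fast process variance to s² + κ²(m_f² + P_ff), using that state's predicted mean and variance.

Since support remains tentative, compare against κ = 0, both with and without λ²(previous error)² added to execution variance. Rely less on AIC than on lag-one autocovariance around each noise-free trajectory, computed in 21-trial windows, averaged over volunteers and matched against simulations. After rotation onset, growing planning noise lifts it, while growing execution noise lowers it.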